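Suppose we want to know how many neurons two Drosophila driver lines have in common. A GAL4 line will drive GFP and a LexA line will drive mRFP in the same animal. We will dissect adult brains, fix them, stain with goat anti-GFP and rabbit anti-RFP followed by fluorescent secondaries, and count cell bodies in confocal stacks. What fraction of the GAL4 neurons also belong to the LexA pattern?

Start from what the microscope records, which is antibody staining, one step removed from reporter expression.

Let G be the number of neurons expressing only GFP, and B the number expressing both reporters. The fraction we want is B / (B + G).

Now let f be the fraction of GFP-only neurons that stain red anyway. Assuming that expressed reporters are detected, we will count B + fG double-positive neurons, so

apparent overlap = (B + fG) / (B + G).

This equals the true overlap when f is zero. As f approaches one, the apparent overlap approaches 100%, even for drivers that share no neurons.

Can we assume that f is zero? In fixed mouse cortical cultures, one combination of goat anti-EGFP and rabbit anti-RFP makes EGFP-only cells stain for both reporters. Other combinations do not. Fly brains carrying mRFP might fall on either side, so we need to find out for our own stain.

The experimental brains cannot tell us, since a given count of double-positive cells fits either a large B or a large f. Nor can their red-only neurons, which appear nowhere in the formula. In the affected cultures, dsRed cells stay red-only even while the green cells are mislabeled.

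We therefore need brains in which B is zero by construction. There the apparent overlap reduces to f, and the procedure follows.

1. Collect flies carrying only the GAL4 driver and its GFP reporter, and others carrying only the LexA driver and its mRFP reporter.
2. Stain both with the complete antibody set, including anti-RFP on the GFP-only brains.
3. Image them at the experimental settings.
4. If GFP-only neurons are red, choose another antibody combination and repeat these steps with the whole new set.

When the GFP-only brains have no red signal and the mRFP-only brains stain cleanly, use that set on the two-driver brains and report double-positive neurons divided by all green neurons.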